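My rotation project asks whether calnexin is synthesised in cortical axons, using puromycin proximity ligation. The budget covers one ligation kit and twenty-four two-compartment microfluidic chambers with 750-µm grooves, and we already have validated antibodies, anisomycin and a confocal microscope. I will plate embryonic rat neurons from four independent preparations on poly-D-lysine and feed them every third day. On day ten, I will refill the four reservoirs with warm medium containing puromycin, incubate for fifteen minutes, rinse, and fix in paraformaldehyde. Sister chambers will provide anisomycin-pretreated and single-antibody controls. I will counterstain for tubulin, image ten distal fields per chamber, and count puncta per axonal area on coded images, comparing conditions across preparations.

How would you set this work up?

Your design should show whether the puncta depend on translation, but I am less sure it can show that the protein being made is calnexin. Ligation only requires a puromycin epitope and a calnexin epitope within a few tens of nanometres. Calnexin is a chaperone that sits beside the translocon and binds newly made glycoproteins, so old calnexin next to some other puromycylated chain could produce a perfectly good punctum. That signal would vanish with anisomycin and with either antibody omitted, passing every control you list. I think this is a substantial risk, and antibody validation does not address it.

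There is also the question of where the labelled chains were made. Puromycin in all four reservoirs labels the cell bodies, and cargo moving at one or two micrometres per second could cross the grooves within fifteen minutes. The amount may be small, but so may your axonal signal. Dendrites worry me much less, since they are unlikely to span 750 µm by day ten, and coded images from four preparations deal reasonably with scoring bias and culture variation.

Briefly depleting calnexin mRNA would help identify the source. Calnexin protein is long-lived, so there should be a window in which its synthesis has fallen while the existing chaperone remains. Puncta from new calnexin should then decline, whereas those from its clients should persist.

I would give puromycin only to the axonal side, keeping the somatic reservoirs fuller to oppose leakage. I would also buy calnexin and non-targeting siRNAs and apply them to both compartments about 36 hours before labelling, using spare coverslip cultures to establish that the mRNA falls while calnexin and overall puromycin staining hold steady. Six chambers per preparation then cover untreated, anisomycin, both single-antibody controls and both siRNAs. Claim axonal calnexin synthesis only for the signal that the knockdown removes.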